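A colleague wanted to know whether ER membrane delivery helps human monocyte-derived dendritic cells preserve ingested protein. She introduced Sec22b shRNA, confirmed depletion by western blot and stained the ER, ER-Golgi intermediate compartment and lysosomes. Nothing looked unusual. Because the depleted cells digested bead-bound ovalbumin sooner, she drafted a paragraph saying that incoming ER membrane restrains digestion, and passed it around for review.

As written, the paragraph could credit ER membrane with the work of a compartment nobody examined. Storage endosomes containing insulin-regulated aminopeptidase (IRAP) and syntaxin 6 can almost vanish after Sec22b knockdown, with ER and lysosome stains unchanged. Cells lacking IRAP mature their phagosomes faster and cross-present poorly even though ER proteins still arrive. She should revise the experiment as follows.

1. Co-stain Sec22b with IRAP and with syntaxin 6. Include GM130 for the Golgi, LAMP1 or TAP1 as a stable control and, if there is room, EEA1 for ordinary early endosomes.
2. Image knockdown and non-targeting cells at the same confocal settings, taking ten or more planes without saturation.
3. Graph each cell's mean marker intensity against its remaining Sec22b. This step matters most, because uneven silencing supplies a dose series. Selective loss predicts strong positive correlations for IRAP and syntaxin 6, a weak one for EEA1 and possibly a negative one for GM130.
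4. On sum projections, divide syntaxin 6 integrated density by area inside and outside the Golgi. The protein also occupies the trans-Golgi network, so compare outside-to-inside ratios between conditions to separate redistribution from general loss.
5. If the endosomes are depleted, give ovalbumin beads for 20 minutes, chase for zero or 40 minutes, and analyze isolated phagosomes by flow cytometry. Early LAMP1 and Rab7 with faster ovalbumin loss would resemble IRAP deficiency.
6. Measure phagosomal calnexin or TAP to test delivery itself, preferably beside IRAP-knockout cells. An inhibitor will not do, since it lowers cross-presentation without detectably altering maturation.
7. Check that shRNA-resistant Sec22b restores endosomes and function, or confirm by knockout.

The concern comes from mouse cells and a single hairpin with reported off-target effects, and IRAP loss is not a proven cause of the knockdown's defects. Normal IRAP and syntaxin 6 in her human cells would largely put it to rest.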